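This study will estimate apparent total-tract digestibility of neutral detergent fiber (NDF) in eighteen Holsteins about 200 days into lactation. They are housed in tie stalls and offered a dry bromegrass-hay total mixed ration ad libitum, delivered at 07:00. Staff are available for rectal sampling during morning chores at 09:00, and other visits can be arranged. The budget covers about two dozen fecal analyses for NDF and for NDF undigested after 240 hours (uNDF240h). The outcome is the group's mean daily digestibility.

Morning chores fall only two hours after the day's single feed delivery. Under this routine, fecal uNDF240h tends to be lowest at 0–4 hours and near its peak at about 12. Because it varies proportionally more than fecal NDF, calculated digestibility follows it. Chore-time samples could read roughly one to three points low, however many cows or days we include.

We will instead sample at 19:00 and at the next 07:00 delivery for three days, so that high and low values approximately offset. Equal dry weights will be pooled into one sample per cow. If only one daily visit is possible, it will be at 15:00, eight hours after feeding.

Using dry matter concentrations, we will calculate each cow's value and then average them:

Digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

These hours have limited support and are unverified against total collection. Five cows will therefore also provide round-the-clock composites, sampled every three hours. If their within-cow differences consistently share one sign, we will revise the schedule.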